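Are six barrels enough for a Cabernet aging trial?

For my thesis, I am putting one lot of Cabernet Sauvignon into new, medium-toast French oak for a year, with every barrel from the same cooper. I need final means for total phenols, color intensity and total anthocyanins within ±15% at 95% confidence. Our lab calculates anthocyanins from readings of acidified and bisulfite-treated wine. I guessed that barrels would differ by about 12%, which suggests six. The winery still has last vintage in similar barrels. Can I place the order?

Hold the order until you have chosen your anthocyanin assay. Six barrels are plenty for phenols and color intensity, whose coefficients of variation (CVs) are around 3%. Anthocyanins measured your way can have a between-barrel CV of 30–50%, even from one cooper.

Your assay subtracts scaled sulfite-resistant color from total pigment color in acid. When roughly half the pigment has polymerized, the remainder is small, and modest shifts in either reading change it greatly. Here is how to plan for that.

1. Sample last vintage's barrels individually, as near twelve months of age as possible, and calculate a separate CV for each measure.
2. Run HPLC or the pH-differential assay on those same samples. They can give anthocyanin CVs of only 3–10%. Support for those figures is thin and comes from different wines, and the reason for the gap is unknown, so you need this check.
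3. Separate the noise using observed CV² = barrel CV² + assay CV²/m, where m is the number of replicates. If triplicate means vary by 40% and replicates by 16%, the barrel CV is still 39%. More replicates would barely help.
4. Size for your most variable essential measure. Solve n = (t × CV/15)², using n − 1 degrees of freedom, and round up. A CV of 40% requires about 30 barrels, and your six would give only ±42%. A CV of 10% requires about five.
5. Switch assays if the pilot supports it. Otherwise, buy more barrels, accept a wider interval, or make color intensity or polymeric pigments primary if either answers your thesis question.
6. At the end, recalculate the CVs from individual barrel means and report the intervals you achieved.

The high CV range also has a narrow basis and does not cover used barrels or other toasts, so give your own pilot priority.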